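Tripling the laser power should make a dye fade 27 times faster, by the cubic rule of two-photon microscopy. I read that the DNA stain DAPI, fixed and excited near 590 nm, fades at most nine times faster. Nobody knows why, but the rule came from other dyes.

Likewise, the yield from firing aluminum at a liquid salt can be estimated from its surface fluorine, scaled to a reference salt. Triflate salts give far less than estimated, probably through competing reactions or product loss. Both calculations make the unfamiliar case resemble the one that supplied the numbers.

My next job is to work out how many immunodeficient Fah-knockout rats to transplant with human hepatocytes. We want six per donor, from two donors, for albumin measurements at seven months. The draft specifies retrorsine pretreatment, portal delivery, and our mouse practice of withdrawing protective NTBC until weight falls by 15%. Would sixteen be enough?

Our mice are my reference salt, and weight is my surface fluorine, a proxy trusted outside its calibration. The analogy can't give me the direction, but rats are known to die after about ten days off NTBC, while mice last a month or two. Sixteen might leave me none.

Since weight won't reliably reveal their liver injury, I must replace the trigger before counting animals. I'll schedule seven days at 0.2 mg/L and four at 5 mg/L, repeating from a week before surgery, with earlier rescue for sick rats. Nine-day phases would cost about half, so every bottle change gets a date. Then I'll add spares for occasional deaths and poor grafts.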